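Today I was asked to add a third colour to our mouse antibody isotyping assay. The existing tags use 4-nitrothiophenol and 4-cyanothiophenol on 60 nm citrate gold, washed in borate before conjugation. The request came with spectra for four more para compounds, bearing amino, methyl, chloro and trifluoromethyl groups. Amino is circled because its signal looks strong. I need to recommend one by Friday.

Before I compare peaks, I need to know which coatings will leave the gold suspended. Any of these thiols will push off citrate and weaken the repulsion between particles. Electron withdrawal limits the damage, so I should be looking up Hammett σp values.

That puts trifluoromethyl first at 0.54, then chloro at 0.23, methyl at −0.17 and amino at −0.66. It feels odd to prefer a greasy group in water, but these particles are held apart by charge. I expect amino to drop them out of suspension. Methyl is too near the rough failure boundary of −0.2, which rests on few compounds and could move with our dose or pH.

So I will try trifluoromethyl. Its bands might overlap nitro's, which means recording each tag separately before mixing them. If I cannot resolve the two, chloro is my fallback.

I will also spin and resuspend bare gold alongside it. To recommend the new tag, I want a red suspension, matching absorbance around 539 nm and a zeta potential close to the bare value of roughly −50 mV.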